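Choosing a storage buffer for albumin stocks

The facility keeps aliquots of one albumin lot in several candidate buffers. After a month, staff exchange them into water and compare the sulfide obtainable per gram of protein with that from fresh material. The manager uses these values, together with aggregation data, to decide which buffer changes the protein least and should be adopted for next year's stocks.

1. Omit ascorbate. Alkaline release requires no reductant, and ascorbate depresses yields in hot NaOH, weakening the basis for your choice.
2. Bring 0.5 mg protein to about 0.2 M trisodium phosphate, because NaOH adds scatter that could blur the ranking.
3. Include 0.12 M SDS to keep protein dissolved and 38 mM zinc acetate to trap sulfide. Add both before heating, since late zinc forfeits most of the signal.
4. Shake capped for 45 minutes at 95 °C so release levels off, then assay the washed pellet as methylene blue.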